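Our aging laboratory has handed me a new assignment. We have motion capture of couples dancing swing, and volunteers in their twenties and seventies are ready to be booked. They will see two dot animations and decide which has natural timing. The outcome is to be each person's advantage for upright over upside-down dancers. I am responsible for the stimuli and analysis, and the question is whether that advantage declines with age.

I can only detect a decline if the task gives young adults an advantage to begin with. My first instinct is to put whole arms and legs out of step, but that yields about the same threshold either way up. Dancers with coherent limbs presumably remain believable people. Both groups could score alike for reasons unrelated to age.

The essential choice is therefore to mistime the joints inside each limb. Upright viewers should then need only about half as much scrambling, a benefit that inversion removes. This is my procedure.

1. I will remove the head and retain three randomly chosen limbs, each with three joints, in all figures.
2. I will cut the foil segment independently of the target, with length S around 1.5 seconds and enough recording on either side.
3. I will set strength as k = (W − S)/S, with W the window spanning all shifted segments, and sample three uniform offsets from −kS/2 to +kS/2.
4. I will deal these same offsets to each limb's joints, reshuffling for every limb. At time t, a joint takes its recorded position from t plus its offset.
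5. I will display half the trajectories at a time, moving dots asynchronously after roughly 120 milliseconds to discourage tracking. Inverted trials will flip both animations.
6. I will staircase k separately for each orientation, fit the 75 percent correct points, and compare the groups on each person's inverted-to-upright ratio.

For a control with equal total perturbation, each whole limb will take one of the three offsets. Its duration stays the same, and I must resist shortening the clips, since that judgment takes over twice the viewing time. If the schemes still differ when inverted, I will suspect low-level cues or a matching error.

The evidence is narrow and concerns fight displays, so dancing and older observers are extensions. I will pilot both schemes, looking in young adults for ratios near two within limbs and near one for the control.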